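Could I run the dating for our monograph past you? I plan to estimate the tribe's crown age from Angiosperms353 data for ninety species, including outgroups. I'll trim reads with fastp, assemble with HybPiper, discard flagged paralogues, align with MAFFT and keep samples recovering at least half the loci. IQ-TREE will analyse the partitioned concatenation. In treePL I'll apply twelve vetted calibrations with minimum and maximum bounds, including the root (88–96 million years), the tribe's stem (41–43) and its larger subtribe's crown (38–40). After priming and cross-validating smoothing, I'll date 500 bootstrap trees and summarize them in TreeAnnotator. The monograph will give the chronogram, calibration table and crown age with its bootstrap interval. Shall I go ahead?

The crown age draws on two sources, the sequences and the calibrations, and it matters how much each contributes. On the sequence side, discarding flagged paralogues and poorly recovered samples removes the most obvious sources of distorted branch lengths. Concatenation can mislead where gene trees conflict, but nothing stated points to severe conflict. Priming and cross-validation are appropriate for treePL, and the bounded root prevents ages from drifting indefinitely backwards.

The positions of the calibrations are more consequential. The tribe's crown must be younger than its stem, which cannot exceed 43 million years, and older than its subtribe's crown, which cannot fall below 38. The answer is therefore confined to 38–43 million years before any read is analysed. Could an error that the bootstrap cannot see still change the conclusion? Every replicate shares one alignment and filtering scheme, and those choices can alter relative branch lengths while leaving relationships intact. With only a distant calibration, that can shift a crown age far beyond its interval. Here, vetted bounds on both sides leave just five million years of room, so alternative processing could not move it greatly. Those bounds are evidence in their own right, and nothing stated gives a reason to discard them.

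Go ahead as planned, with no additional dating runs. Publish the chronogram and calibration table, and note beside the crown age that both it and its bootstrap interval are conditional on calibrations bracketing the node at 38–43 million years.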